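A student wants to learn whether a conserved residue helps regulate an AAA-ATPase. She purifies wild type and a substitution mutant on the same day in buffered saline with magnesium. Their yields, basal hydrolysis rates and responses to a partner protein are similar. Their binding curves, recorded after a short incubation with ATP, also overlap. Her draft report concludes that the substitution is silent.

Question 1: Why is her conclusion premature?

She has examined only protein purified without nucleotide. Purification conditions can hide a defect, such as raised basal activity, or make a capable mutant look inactive. Briefly supplying ATP does not reliably remove those effects.

Question 2: Which experiment should come next?

She should divide wild-type and mutant cells before lysis, then purify each with no added nucleotide and with 1 mM ADP throughout, in otherwise identical buffers. She should quantify protein by dye binding and equalise assay ADP, calculating carryover as buffer concentration divided by dilution factor. Using independent preparations, she then compares the proteins within each condition for basal activity, activity at saturating partner, fold stimulation, binding and release, keeping ATP matched.

Question 3: What could she conclude if a defect appeared only after purification with ADP?

She could conclude that the phenotype depends on preparation, and should report both results. Evidence for such effects is limited to one enzyme and does not show which preparation reflects life in cells. She should test the mutant in cells and measure folding, assembly and bound nucleotide before offering a mechanism.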